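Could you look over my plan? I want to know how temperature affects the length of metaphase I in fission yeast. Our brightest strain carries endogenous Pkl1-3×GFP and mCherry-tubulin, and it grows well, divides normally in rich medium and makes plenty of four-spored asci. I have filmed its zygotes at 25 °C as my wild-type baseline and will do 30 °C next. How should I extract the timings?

Get your baseline from a strain with untagged Pkl1. Despite those healthy controls, expect this fusion to act like a partial mutant in meiosis I, with a longer metaphase, a shorter metaphase spindle and anaphase microtubule protrusions in essentially every zygote.

At each temperature, film both strains every minute through spindle breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I. Split length traces into assembly, plateau and elongation, compare each phase, and score protrusions by eye. Use the tagged movies only for phases that match, and time the metaphase plateau in untagged zygotes.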